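Someone loading RNA into vesicles held on beads would naturally assume that whatever survives washing and enzyme digestion is inside the vesicles. Some is actually clinging to the beads, and it inflates the apparent cargo. Letting unrelated RNA coat the beads first lowers this false signal.

A microscopist might likewise assume that a microtubule touching a cell fragment has bound to it. But the plastic film beneath can pin these filaments down, even after blocking on ice, so it needs another serum block at the assay temperature. Each support takes part in the experiment until something else occupies it.

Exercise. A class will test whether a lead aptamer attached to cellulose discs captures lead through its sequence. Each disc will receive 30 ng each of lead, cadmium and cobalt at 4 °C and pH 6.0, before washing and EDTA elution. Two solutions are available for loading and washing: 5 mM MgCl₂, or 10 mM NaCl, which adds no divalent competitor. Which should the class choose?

Solution. A mesh of fibres gives scarce solutes innumerable places to settle, and enough weak attachments can pass for one strong one. Cellulose and DNA backbone are the counterparts of the beads and film. Dilute sodium chloride is likely to leave them free to collect all three metals, exaggerating sequence-dependent lead capture and spoiling the separation.

Choose magnesium chloride, because the medium must suppress background binding, and merely avoiding competitors leaves it intact. Magnesium probably acts as the blocker, but small ions exchange readily, so keep it present through conditioning, loading and washing. On 30 mg of aptamer–Sepharose, this medium and a cold 5 mL wash remove most cadmium and cobalt and give about 80% lead recovery, compared with about 10% on control DNA. Cellulose needs its own check. Run poly-T and bare discs too, measure all three metals in each fraction, and accept the medium only if substantial retention is confined to lead on the aptamer discs.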